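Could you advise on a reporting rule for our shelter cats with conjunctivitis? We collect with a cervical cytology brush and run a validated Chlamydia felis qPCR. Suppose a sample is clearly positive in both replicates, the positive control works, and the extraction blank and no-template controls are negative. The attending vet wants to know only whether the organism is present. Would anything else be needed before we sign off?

Report the sample as positive for Chlamydia felis DNA. The collection device matters when template could run short: from healthy eyes of anaesthetised cats, a cervical brush recovers several times less host DNA on average than one kind of small flocked swab. In your case, the brush would already have supplied enough target for a clear, properly controlled positive, and presence is the only question. Additional cat DNA could not alter that answer. Sign off the brush result as usual, without sampling the cat again.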